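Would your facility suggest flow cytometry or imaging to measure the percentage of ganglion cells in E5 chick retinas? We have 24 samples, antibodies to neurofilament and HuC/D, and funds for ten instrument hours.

We'd suggest imaging sections and counting HuC/D, which mostly marks ganglion cells at E5. Neurofilament would overestimate them on either instrument, because precursors of every chick retinal neuron class express it transiently. Sections let you compare matched regions, whereas flow loses that information.

Ten hours should be enough with this plan:

- Fix stage-matched eyes in 4% paraformaldehyde for one to two hours, cryoprotect in 30% sucrose, and cut 12 µm sections in a consistent orientation.
- Stain HuC/D for countable cell bodies, neurofilament for the fiber layer, and DAPI for total nuclei. If HuC/D is weak, try citrate retrieval at pH 6.
- Image three sections per eye near the optic nerve head, taking single confocal planes at 40x in fixed central, intermediate and peripheral positions. Matching positions matters because the center differentiates well ahead of the periphery.
- Allow one hour for setup, eight for acquisition at 20 minutes per sample, and one for repeats. Check the staining on an ordinary fluorescence microscope before booking.
- Count offline on coded files, dividing HuC/D-positive cells by all nuclei, both across the full retinal thickness to include migrating ganglion cells. StarDist in Fiji or QuPath helps, but check it against hand counts because these nuclei are crowded.

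Report each region separately, with the embryo as your replicate. HuC/D also labels a few horizontal precursors, which migrate vitreally too, so position won't exclude them. If you can afford one more antibody, add rabbit anti-Prox1 and count only HuC/D cells that lack it. Otherwise, expect a slight overcount. If a treatment accelerates development, early cholinergic amacrine cells may also enter the count, so exclude choline acetyltransferase-positive cells or cross-check with Brn3a, although it misses the youngest ganglion cells.

Flow is the better choice if a single whole-retina estimate would answer your question, or if the samples are already dissociated. In that case, use papain or trypsin on fresh tissue, fix, permeabilize, and stain for HuC/D, and ideally Prox1, with a DNA dye. Collect about 20,000 singlets per sample, gating against a secondary-only control. All 24 should run in about three hours, but practice the dissociation on spare retinas first.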